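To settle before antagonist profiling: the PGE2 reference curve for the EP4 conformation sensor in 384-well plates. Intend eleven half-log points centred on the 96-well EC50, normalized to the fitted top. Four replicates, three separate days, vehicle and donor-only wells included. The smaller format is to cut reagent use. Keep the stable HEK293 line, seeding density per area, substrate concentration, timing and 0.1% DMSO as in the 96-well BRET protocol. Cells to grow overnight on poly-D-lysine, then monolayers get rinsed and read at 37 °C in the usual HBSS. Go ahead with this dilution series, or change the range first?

Eleven half-log points span five orders of magnitude, reaching about 300-fold above and below the 96-well EC50. With a Hill slope near one, the ends sit at roughly 0.3% and 99.7% of the response. Even a tenfold loss of apparent potency would leave the highest concentration at about 97%, so the fitted top used for normalization would remain reasonably constrained. The smaller wells would have to shift the curve a long way to make this range inadequate.

Little is changing that could do so. The cell line, density per area, substrate, timing and DMSO all match, and a conformation sensor reports on the receptor itself, so its EC50 depends little on downstream amplification. Smaller wells present more plastic per volume, but PGE2 is mostly ionized in HBSS and is unlikely to adsorb enough to exhaust that margin. A different liquid depth could alter the receptor-to-ligand ratio and hence depletion at low doses, though ordinary working volumes would change it only modestly. Rinsing removes serum and accumulated prostanoids, and overnight attachment to poly-D-lysine limits cell loss during the rinse.

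Fewer cells per well will give fewer photons. Because BRET is a ratio, this should mainly increase scatter without moving the midpoint, and a different concentration range would not cure it. Four replicates on three days will show how large that scatter is, while the donor-only and vehicle wells establish bleed-through and baseline in the new plate. Any modest potency shift from the format will also be captured by this curve, which is the reference the antagonists will be judged against under the same conditions.

Go ahead with the dilution series as planned.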